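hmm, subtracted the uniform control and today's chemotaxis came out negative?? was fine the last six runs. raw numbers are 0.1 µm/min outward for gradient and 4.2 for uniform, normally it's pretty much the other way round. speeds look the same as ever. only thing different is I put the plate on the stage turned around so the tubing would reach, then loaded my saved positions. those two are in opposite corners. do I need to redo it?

Probably not. Turning the plate 180° swaps opposite corners, so your saved gradient position almost certainly imaged the uniform well, and vice versa. That would make today's real values 4.2 µm/min for gradient and 0.1 for uniform, giving +4.1 µm/min, in line with your other runs. The unchanged speeds fit too.

Before relabelling, confirm it with something independent of the result:

- If the plate is still on the stage, go to the saved gradient position and see which well is over the objective. Take a photo with A1 visible.
- If it's already off, compare the stage coordinates in the image metadata with your plate map turned 180°. On a 24-well plate, for example, A1 and D6 trade places.
- Look for an identifying feature in the images, such as a bubble, scratch or gel edge, that you can match to the physical well.

Then check two side effects of the rotation. Each image is also turned 180° relative to the plate. That doesn't matter if outward is measured radially from the centre of the cells or gel, but if your analysis uses a fixed image direction or stored source coordinates, update those and check the sign against the movie. Saved off-centre positions will also land on the opposite side of the well, so make sure the fields cover a comparable region. If the tubing delivers the attractant, confirm it went to the intended well.

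If that all checks out, keep the run. Leave the raw files untouched, correct the labels in your analysis sheet and record why. Remap any other wells you imaged too, since they will all have moved.

I'd only repeat it if you can't establish which well was which, or the fields missed the region you normally measure. Next time, mark the A1 corner on the stage holder, and save a second position list for the turned plate if the tubing needs it that way round.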